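Desalting on C18 resin is meant to ready immune-cell peptides for mass spectrometry. From my reading, it can lower the number identified, probably because it both loses peptides and passes along detergents and polymers that hamper ionisation. So a cleanup can deliver something the instrument tolerates badly, however pure its product sounds.

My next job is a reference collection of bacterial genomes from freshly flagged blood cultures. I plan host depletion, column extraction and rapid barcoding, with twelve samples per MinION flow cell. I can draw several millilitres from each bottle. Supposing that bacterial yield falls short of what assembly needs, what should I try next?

I too would be feeding a processed sample to a fussy instrument, and accompanying substances can silence an instrument even when target is plentiful. Depletion is my C18, and pore survival is my ionisation. Depleted extracts can wreck pores, probably by carrying contaminants. If I blamed leftover human DNA and depleted harder, I could waste another flow cell.

The peptide workers switch cleanups, but I can abandon this one, and beads may not salvage its products anyway. Cultured broth gives roughly two-thirds microbial sequence already, which caps the benefit near 1.6-fold. I'll return to 1–1.5 mL of untreated broth and use an inhibitor-removal kit. Anything below 2.2 for A260/230 gets 1.8× beads and is remeasured. I'll load a fresh flow cell and subtract human reads on the computer.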